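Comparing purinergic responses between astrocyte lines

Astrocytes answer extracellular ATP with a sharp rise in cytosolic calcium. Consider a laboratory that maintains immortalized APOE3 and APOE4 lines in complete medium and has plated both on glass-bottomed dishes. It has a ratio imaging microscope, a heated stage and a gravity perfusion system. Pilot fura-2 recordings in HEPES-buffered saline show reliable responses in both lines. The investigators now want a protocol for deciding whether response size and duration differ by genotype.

Keep complete serum on the cells throughout the recording. With serum present, expect APOE4 peaks around two and a half times as large as APOE3 peaks. Removing serum, or just its lipoproteins, brings APOE3 up to the same height in 2-5 minutes, so conventional saline invites a false negative. Overnight adaptation does not cure this, and neither does B27. About five minutes in complete serum does.

First, prepare a recording medium of DMEM without phenol red, containing 10% fetal bovine serum (FBS). Reserve one lot, and hold the pH at 7.4 with HEPES or CO2. Where saline is required, supplement Krebs-HEPES with 10% FBS.

Second, rinse the fura-2-loaded dishes two or three times in recording medium, and rest them in it for 20-30 minutes to complete de-esterification.

Third, collect a baseline at 37°C and switch to 100 µM ATP. Both perfusion reservoirs must contain serum.

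Fourth, study withdrawal as a treatment in its own right. Transfer sister dishes to plain saline, or to medium with lipoprotein-deficient serum, five minutes before recording. Restore complete serum to another withdrawn set for five minutes. The expected pattern is a reversible increase confined to APOE3.

Fifth, correct each channel for background and compute R = F340/F380. Tabulate resting R, amplitude (peak R minus resting R), and persistence (the rise remaining 20 seconds after the peak, divided by amplitude). Test the genotype-by-medium interaction using at least three passages, then confirm it with different serum.

Lower resting ratios and slower decay in APOE4 cells can persist in saline, so seeing them does not validate the bath. When amplitudes match, review the solutions and exclude indicator saturation.

Support for this protocol is narrow, coming from a single immortalized pair. With primary or stem-cell-derived astrocytes, try both baths and account for sex before settling on either.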